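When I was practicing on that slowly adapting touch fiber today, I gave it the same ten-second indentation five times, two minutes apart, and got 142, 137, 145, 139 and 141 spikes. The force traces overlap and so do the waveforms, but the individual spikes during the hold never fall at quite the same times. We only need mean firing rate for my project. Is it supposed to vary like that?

Yes, that's normal, and your recording is very repeatable. Your counts average 140.8 spikes, or 14.1 Hz, with a coefficient of variation of about 2% and no downward drift.

Spike times shift because channel opening and spike initiation are slightly random, even when the stimulus is identical. Slowly adapting type I fibers, which supply Merkel cells, are especially known for irregular firing during the hold. Your overlapping force traces and waveforms indicate a steady stimulus and the same unit throughout, and the jitter doesn't matter for mean rate.

Keep the two-minute interval, and settle a few things before collecting real data:

- Use the same counting window for every fiber. If you want the sustained rate, leave out the ramp and early burst, for example by counting from two to ten seconds.
- Three repeats per force should be plenty with this consistency.
- Average the repeats into one value per fiber at each force, and note which animal it came from, since repeats aren't independent samples.
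- Keep the probe centered on the most sensitive spot, because a small shift can change the rate much more than this.

You would only need to investigate if counts fell steadily, jumped suddenly, or came with a change in spike shape.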